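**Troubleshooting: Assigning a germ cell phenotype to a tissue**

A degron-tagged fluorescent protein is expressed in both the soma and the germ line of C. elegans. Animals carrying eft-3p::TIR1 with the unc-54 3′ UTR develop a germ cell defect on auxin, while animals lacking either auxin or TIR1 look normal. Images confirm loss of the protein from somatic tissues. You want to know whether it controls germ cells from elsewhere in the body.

**Likely difficulty:** This nominally somatic driver can also strongly deplete a target in germ cells, probably through weak germline TIR1 expression. Germline loss could therefore explain some or all of the defect. The usual controls look normal wherever the protein acts.

**Procedure**

1. Image the target in germ cells for every driver, at the dose, duration and stage used to score the defect. This is the most important check. Choose the gonad's middle plane with an independent germline marker, and average about three distal regions.
2. Obtain background from animals with the driver and marker but no tagged target. Obtain a reference from tagged animals without TIR1. Calculate the fraction remaining as (test − background)/(reference − background).
3. Repeat without auxin. Both eft-3p::TIR1 and sun-1p::TIR1 can cause partial degradation on their own, which makes untreated siblings an unreliable reference.
4. Deplete only in the germ line with sun-1p::TIR1. Reproducing the defect shows a germline role. If depletion is at least as deep as with eft-3p and no defect appears, germline loss alone is insufficient.
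5. Deplete in individual somatic tissues, using ges-1p for intestine or lim-7p for gonadal sheath. Verify that germline protein is retained, and remember that these drivers may reach other somatic cells.
6. Cross-check by an independent route, such as germline-restricted versus whole-animal RNAi.

**Interpretation:** Conclude that action is non-autonomous when somatic depletion causes the defect and germline protein is measurably preserved. A negative result from verified germline depletion strengthens the case. With only an unverified eft-3p result, state that depletion causes the defect and leave the site open.

**Scope:** Evidence for this germline depletion rests on one target under prolonged exposure, and findings differ among labs. Use steps 1 and 2 to check your own protein. The driver remains useful wherever you demonstrate that it spares germ cells.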